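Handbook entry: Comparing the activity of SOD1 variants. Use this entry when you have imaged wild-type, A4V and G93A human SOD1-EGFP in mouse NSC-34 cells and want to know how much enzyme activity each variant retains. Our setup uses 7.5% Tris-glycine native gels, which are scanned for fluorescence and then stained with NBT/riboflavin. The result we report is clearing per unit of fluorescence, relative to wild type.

On these gels, SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry.

1. Make SOD1-tdTomato versions for activity gels, because they separate well enough to quantify. Keep EGFP for imaging and denaturing immunoblots.
2. Run untransfected cells and an inactive G85R fusion alongside, because the mouse enzyme clears the stain without fluorescing.
3. Confirm that neither control clears at the fusion positions, since the evidence for this tag is only qualitative. Otherwise, adjust gel percentage or run length.
4. Exclude the mouse band when dividing clearing by fluorescence, because its activity can mask defects.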